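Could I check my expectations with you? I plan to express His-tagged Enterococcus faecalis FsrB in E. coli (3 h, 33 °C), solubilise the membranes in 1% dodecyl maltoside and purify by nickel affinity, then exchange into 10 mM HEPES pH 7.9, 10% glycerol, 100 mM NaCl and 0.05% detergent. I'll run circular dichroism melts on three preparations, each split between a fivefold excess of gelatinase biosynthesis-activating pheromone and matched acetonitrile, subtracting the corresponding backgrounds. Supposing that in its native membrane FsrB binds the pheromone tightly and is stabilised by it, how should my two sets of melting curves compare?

It helps to follow FsrB through the preparation. It spends up to three hours entering an E. coli membrane, then loses most of its lipid neighbours to dodecyl maltoside and sits in micelles through the column, exchange and any storage. Could it arrive at the cuvette unable to bind? Most of the protein would have to lose its binding site to erase the effect. That happens to some membrane proteins, but this detergent is mild, 0.05% is roughly five times its critical micelle concentration, and glycerol helps preserve the fold. Nothing here points to an essential lipid or partner being lost. FsrB may melt at a different temperature than in its membrane, but both halves of each preparation share that history.

Next it meets the pheromone, a fairly hydrophobic cyclic peptide, some of which will enter empty micelles. That pool remains exchangeable, and with tight binding and a fivefold excess at the micromolar or higher protein concentrations used for CD, partitioning would have to be very strong to leave FsrB mostly unoccupied. The acetonitrile it encounters is the same in both samples.

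During the ramp, the pheromone's lactone could hydrolyse in warm, mildly alkaline buffer. However, roughly four fifths would have to disappear before it fell below one equivalent, and HEPES drifts towards neutrality as it warms. Some loss could trim the effect, but is unlikely to abolish it in an ordinary melt. Add the pheromone fresh and keep the waits and ramp rates matched.

I would expect the pheromone curves to retain their helical signal to higher temperatures, with a higher midpoint than the acetonitrile controls across your three preparations. Follow this near 222 nm, where HEPES and chloride interfere little. The size of the shift can't be predicted from affinity alone, and since unfolding will probably be irreversible, report apparent melting temperatures in detergent.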